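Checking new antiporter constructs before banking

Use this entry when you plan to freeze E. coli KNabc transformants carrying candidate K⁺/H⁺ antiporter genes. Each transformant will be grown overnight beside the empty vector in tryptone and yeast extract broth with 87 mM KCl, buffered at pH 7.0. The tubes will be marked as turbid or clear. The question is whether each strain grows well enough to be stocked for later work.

1. Check the pH. Added KCl spoils yes/no rescue screens at pH 8.0, where it lets KNabc negatives grow and should be omitted. This check runs at pH 7.0, where every strain is meant to grow.
2. Make the broth as usual, because 87 mM KCl is fine for routine growth at this pH.
3. Inspect the empty vector first. Its turbidity shows that the broth supports the host.
4. Record each turbid culture as viable, since neutral broth does not test antiport, and freeze it.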